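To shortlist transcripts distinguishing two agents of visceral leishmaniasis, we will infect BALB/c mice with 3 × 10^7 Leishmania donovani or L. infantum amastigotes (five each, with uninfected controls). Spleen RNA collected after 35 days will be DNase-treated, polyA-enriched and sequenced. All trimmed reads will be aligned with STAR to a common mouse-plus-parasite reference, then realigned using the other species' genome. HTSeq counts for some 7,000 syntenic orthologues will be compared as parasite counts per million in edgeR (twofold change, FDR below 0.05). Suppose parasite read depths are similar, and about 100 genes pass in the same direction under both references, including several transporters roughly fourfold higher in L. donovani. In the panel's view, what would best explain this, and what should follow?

Counts per million ignores gene length, but each comparison here counts both species over the same gene models, and orthologues in these very close relatives are mostly almost identical in length. Length alone would require a transporter transcript to be roughly four times longer in L. donovani, which is implausible across several syntenic genes. Agreement under both references also argues against annotation or mapping bias, and parasite read depths are comparable.

The panel considers real differences in transcript abundance between these parasites in the day-35 spleen the best explanation. The roughly 100 genes should be shortlisted, and the transporters prioritised for RT-qPCR confirmation in independent infections, using primers matching both species.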